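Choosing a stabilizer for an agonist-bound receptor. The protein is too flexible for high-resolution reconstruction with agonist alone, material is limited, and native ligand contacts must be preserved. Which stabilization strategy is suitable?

I'd use a conformation-selective binder that engages the receptor well away from the agonist pocket, ideally an existing nanobody or Fab. It can restrict motion and help alignment while leaving the pocket sequence intact. The best format depends on the receptor class, which you haven't specified.

1. For a GPCR, start with its cognate G protein or a mini-G heterotrimer. Add Nb35 for Gs, or scFv16 for Gi and compatible chimeras, and treat with apyrase to remove nucleotide. An active-state nanobody is an alternative when coupling is weak, although it adds little mass.
2. For a channel or another multidomain receptor, choose a Fab against a folded epitope, preferably one spanning the domains that move. A nanobody can suffice if the receptor is already large enough to align.
3. If no binder exists, try a positive allosteric modulator with a known, separate site. It needs no recloning, but it may alter the agonist's pose.
4. Keep fusions and stabilizing mutations as the fallback, since screening consumes material and can shift the pharmacology.

Screen candidates by fluorescence-detection SEC, which needs only micrograms or less. Heat aliquots for ten minutes across a temperature range, and compare agonist alone with agonist plus stabilizer. Look for a symmetric peak that survives higher temperatures, then confirm homogeneity in a small cryo-EM screen, because thermal stability doesn't guarantee rigidity.

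For assembly, preincubate with agonist, then use a 1.2- to 2-fold molar excess of binder per site and one small-volume SEC run. If the pocket closes on activation, an active-state binder added first may shut it while still empty and keep agonist out. Keep free agonist at least tenfold above Kd throughout, preferably nearer a hundredfold if solubility allows. Graphene oxide or thin carbon grids can substantially reduce the protein concentration needed.

Even a distant binder can reshape the pocket, so compare agonist binding with and without it. Higher affinity is expected from active-state stabilization, whereas a changed rank order among related agonists deserves investigation. Once you have a structure, confirm agonist density in each pocket and test two or three key contacts by mutagenesis in the unstabilized receptor.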